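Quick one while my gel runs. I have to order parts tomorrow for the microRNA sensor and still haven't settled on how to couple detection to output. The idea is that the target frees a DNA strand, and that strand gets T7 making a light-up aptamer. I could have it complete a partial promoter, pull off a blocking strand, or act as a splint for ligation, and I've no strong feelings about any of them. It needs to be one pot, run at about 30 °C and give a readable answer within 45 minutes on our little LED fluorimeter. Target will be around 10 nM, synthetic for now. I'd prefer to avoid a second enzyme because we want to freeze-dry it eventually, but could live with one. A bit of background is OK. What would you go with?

I'd complete a partial promoter, which needs only T7 and should freeze-dry well. Keep the coding (non-template) strand continuous, including an upstream docking arm. End the template strand at -12, and let the freed strand pair with the arm and supply the remaining template-strand promoter bases. Nicking the coding strand there instead can roughly halve the rate, which matters with only 45 minutes.

Start with 25 nM template, 25 nM release gate annealed with 20% excess holding strand, a 7-base target toehold, and Broccoli with 10 µM DFHBI-1T. Include about 50 mM potassium for folding.

Your main risk is weak signal, since each target activates at most one template. Order a fully duplex control and check that 10 nM is readable on your fluorimeter within 45 minutes. Get the gate strands PAGE-purified to limit leak.

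Unblocking is better if target sequence constraints make the gate awkward. I'd only add ligase if background proves unmanageable.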